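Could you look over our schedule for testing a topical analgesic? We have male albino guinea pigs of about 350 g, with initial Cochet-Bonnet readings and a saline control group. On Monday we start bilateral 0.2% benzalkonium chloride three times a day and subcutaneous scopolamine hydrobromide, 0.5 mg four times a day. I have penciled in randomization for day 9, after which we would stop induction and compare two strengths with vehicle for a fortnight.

Move randomization to day 21, and keep giving both inducing agents to the end. Near day 9, expect damaged corneas that hardly feel the filament. That numbness gives way to hypersensitivity under the same regimen. Your draft would mix drug action with this transition and with recovery after withdrawal.

1. Before Monday, arrange veterinary checks and humane endpoints, because some ulcers may worsen.
2. On day 21, record spontaneous blinks and eyelid opening first. Then work down from 60 mm in 5 mm steps until two of three touches elicit a blink.
3. Randomize animals that respond at longer lengths than saline controls, retain staining and low tear production, and are largely free of edema and ulcers. Review the welfare of the others and retest later.
4. Give each strength or vehicle from day 22 through day 35.
5. Compare groups on the same days, since vehicle readings may climb toward 60 mm. Accept a return toward normal as analgesia only if the cornea has not worsened.

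Day 21 has only limited supporting evidence, so let your examinations confirm readiness.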